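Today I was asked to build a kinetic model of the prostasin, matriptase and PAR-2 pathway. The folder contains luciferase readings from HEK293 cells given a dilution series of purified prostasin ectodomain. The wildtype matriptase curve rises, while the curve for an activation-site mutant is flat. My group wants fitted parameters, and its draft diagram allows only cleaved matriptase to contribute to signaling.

First I need the mutant retested with cotransfected, full-length, catalytically active prostasin replacing the ectodomain. Zymogen-locked matriptase can look silent with soluble prostasin even while wildtype responds, yet signal at roughly wildtype levels when its partner is membrane-anchored. Fitting that flat curve would wrongly fix the zymogen's contribution at zero. I'll request wildtype and R614Q alongside, with constant HAI-1 and an inactive-prostasin control, dividing each reading by its no-matriptase counterpart. This behavior is established only for R614Q, so our mutant needs its own answer. Meanwhile, my model keeps a zymogen branch.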